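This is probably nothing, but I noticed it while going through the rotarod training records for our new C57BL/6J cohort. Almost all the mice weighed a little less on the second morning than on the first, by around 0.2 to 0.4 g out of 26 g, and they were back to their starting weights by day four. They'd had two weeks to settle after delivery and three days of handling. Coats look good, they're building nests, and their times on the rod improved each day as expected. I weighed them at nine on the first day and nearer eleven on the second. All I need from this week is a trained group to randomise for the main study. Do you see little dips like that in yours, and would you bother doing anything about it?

I wouldn't do anything about it. A dip of 0.2 to 0.4 g is about 1 to 1.5% of body weight, well within normal daily variation for a mouse. The later weighing is the likeliest explanation, because mice eat mostly in the dark and, on a standard light cycle, get lighter through the morning as they empty their gut and bladder. The novelty of the first rotarod session may have contributed a little, but with weights recovered, good coats, nests and improving times, there's no need to work out which it was.

For the main study, weigh at about the same time each day, before testing, so that the clock doesn't add noise. I'd only look closer if a mouse kept losing weight over several days, dropped around 5% or looked unwell, with your protocol's limits taking precedence.

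Go ahead and randomise them. Use the day four weights as your baseline, and balance the groups on their mean latency from the last training day, spreading treatments across cages if the design allows.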